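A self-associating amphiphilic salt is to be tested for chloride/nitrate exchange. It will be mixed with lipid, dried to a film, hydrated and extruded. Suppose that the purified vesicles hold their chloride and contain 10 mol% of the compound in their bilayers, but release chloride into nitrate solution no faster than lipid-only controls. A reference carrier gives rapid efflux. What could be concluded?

A negative result from a self-assembling substance raises the question of delivery, because its behaviour can depend on the solution from which it is added. Some amphiphiles transport chloride from DMSO stocks but not detectably from plain water. The cause is unknown and laboratories' findings are mixed, so negatives from aqueous stocks should be checked from DMSO.

That problem, however, requires a stock to be added to existing vesicles. This compound is built into the bilayers, and its presence there is measured, so there is no dosing solvent to change. Take the ordinary reading, and report no detectable chloride/nitrate exchange at 10 mol%, preincorporated in this lipid.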